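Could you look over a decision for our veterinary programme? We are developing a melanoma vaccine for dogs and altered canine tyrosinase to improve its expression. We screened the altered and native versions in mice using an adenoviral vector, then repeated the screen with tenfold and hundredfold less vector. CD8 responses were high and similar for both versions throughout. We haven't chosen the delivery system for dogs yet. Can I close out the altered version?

Hold on to it until you have tried weaker delivery. Diluting adenovirus means fewer cells receive the gene, but each may still produce so much tyrosinase that better expression adds nothing. That explanation is unproven, but either way your tie applies only to adenovirus in mice.

1. Package both versions as mRNA in lipid nanoparticles. Try the native one first at 1.5 µg intramuscularly, with a boost, and adjust until responses are clearly detectable yet well short of your adenoviral ones.
2. Compare the versions at that dose, starting with about ten mice each. Restimulate both groups' cells with native peptides, since those are what the tumour displays.
3. Calculate the altered-to-native ratio and its confidence interval, keeping the adenoviral data separate.
4. Close out the variant if the upper limit falls below the smallest gain you would pursue. Retain it if it wins repeatedly, folds properly and does no worse in the delivery system you choose.

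A win would justify further work, although protection and benefit in dogs would still need their own tests.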